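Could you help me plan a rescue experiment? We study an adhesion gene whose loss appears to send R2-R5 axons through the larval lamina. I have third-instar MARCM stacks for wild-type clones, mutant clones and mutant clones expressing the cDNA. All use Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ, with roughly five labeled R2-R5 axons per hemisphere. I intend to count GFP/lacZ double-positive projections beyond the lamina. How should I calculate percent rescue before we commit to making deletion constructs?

Remove Bolwig's nerve from the counts before calculating anything. Expect this larval optic nerve to carry GFP in spite of Tub-Gal80. It also carries Ro-tau-lacZ and passes the lamina, so it meets your overshoot criterion. With five correctly targeted axons, it would create an apparent error rate of one in six, making fully rescued animals look defective.

1. Examine your complete genotype without heat shock. You should see a single bundle entering the brain through the stalk. This pattern has limited documentation, so verify it locally.
2. Mark and omit that bundle in every stack. It runs from the direction of the mouth hooks to the larval optic neuropil and lacks disc cell bodies.
3. Among double-positive axons traceable to green disc cells, calculate the overshooting fraction, f, for each genotype.
4. Calculate percent rescue as 100 × (f_mutant − f_rescue) / (f_mutant − f_wildtype). Measure the wild-type value, because a few normal R2-R5 axons near the nerve reach the medulla.

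Build the constructs only if both the defect and its rescue hold after rescoring.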